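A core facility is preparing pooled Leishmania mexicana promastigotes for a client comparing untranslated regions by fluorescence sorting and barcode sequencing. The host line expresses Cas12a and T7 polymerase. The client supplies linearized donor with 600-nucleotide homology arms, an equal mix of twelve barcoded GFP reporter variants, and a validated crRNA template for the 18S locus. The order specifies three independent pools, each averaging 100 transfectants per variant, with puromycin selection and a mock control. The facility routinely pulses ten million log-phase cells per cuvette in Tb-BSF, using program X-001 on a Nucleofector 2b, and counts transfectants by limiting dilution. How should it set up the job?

Twelve variants at 100 transfectants each require 1,200 independent transfectants per pool, or roughly one for every 8,000 cells pulsed. That could be demanding with unassisted recombination, but here Cas12a cuts the target using a validated guide, and the donor has long homology arms. Tb-BSF with X-001 suits these promastigotes, so a single cuvette is likely to exceed the requirement comfortably. The exact yield is uncertain, but the routine limiting dilution will measure it, provided as usual that cells are plated before appreciable division.

Uneven representation is a small risk at this depth. An equal mix averaging 100 transfectants per variant gives sampling variation of about ten percent, making chance loss of a variant negligible. Modest differences in growth should be tolerable too, since each barcode's distribution across the sorting bins can be normalised to its own abundance.

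The 18S locus is repeated, so some cells could acquire more than one reporter, blurring the link between barcode and fluorescence. Its frequency cannot be predicted from the order, but this belongs to the client's chosen design, and extra cuvettes or a different pulse would not remove it. Persistence of unintegrated donor is less concerning, as linear DNA should largely be lost during outgrowth. Survival of untransfected cells under puromycin would show up in the mock.

The facility should run the job by its standard procedure, with one cuvette of ten million log-phase cells for each of the three pools, each receiving donor mix and crRNA template, plus the mock. It should keep the pools separate, plate the usual dilutions, and apply puromycin after normal recovery. Each pool can be released with its count once the mock has died and the estimate reaches 1,200 transfectants.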